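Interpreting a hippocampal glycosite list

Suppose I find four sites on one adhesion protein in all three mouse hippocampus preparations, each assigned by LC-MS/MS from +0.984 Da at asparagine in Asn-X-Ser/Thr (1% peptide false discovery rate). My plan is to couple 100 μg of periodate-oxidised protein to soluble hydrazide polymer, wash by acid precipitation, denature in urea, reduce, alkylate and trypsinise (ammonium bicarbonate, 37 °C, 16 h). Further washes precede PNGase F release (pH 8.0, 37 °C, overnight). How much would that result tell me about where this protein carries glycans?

Let's start with what we measure. PNGase F turns glycosylated asparagine into aspartate, so we see the scar of a glycan, and spontaneous deamidation leaves the same scar. Hydrazide capture grew up largely on serum proteins and solid beads. It relies on proteins being soluble, glycans being oxidisable and releasable, and unbound peptides washing away.

Does hippocampus qualify? Its high-mannose and complex glycans have oxidisable diols, and mammalian core fucose doesn't block PNGase F. Membrane adhesion proteins are harder to extract than serum proteins, but that costs us sites without inventing any. Washing matters more, because acid precipitation can carry unbound material down with our polymer.

Could that give us a false site? We have two long, warm, mildly alkaline incubations, enough to deamidate a substantial fraction of an Asn-Gly peptide, and this would recur in all three preparations. The 1% false discovery rate wouldn't flag it, since the peptide is correctly identified. However, we would need an unoccupied sequon to deamidate and its peptide to survive the washes after digestion. Most other sequences deamidate far more slowly, and extracellular sequons on adhesion proteins are commonly occupied. This is therefore an unlikely explanation for all four, though a real concern for any Asn-Gly-Ser/Thr site.

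So we would have good evidence for four N-glycosylation sites, provided they are extracellular and fragment ions place the shift on the sequon asparagine. We should hold any Asn-Gly site as provisional until it shows clear enzyme dependence against a mock release without PNGase F. Release in oxygen-18 water, giving +2.988 Da, helps too, although deamidation during that step also takes up label. We would have a minimum map, which leaves open occupancy, glycan structures, O-glycosylation and sites on peptides we failed to detect.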